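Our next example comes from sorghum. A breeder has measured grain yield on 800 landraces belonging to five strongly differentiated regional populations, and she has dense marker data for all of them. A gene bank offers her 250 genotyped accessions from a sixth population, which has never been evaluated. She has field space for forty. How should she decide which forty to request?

She should first remove trial and block effects without erasing genetic differences among populations. Then she fits genomic BLUP, y = μ + u + e, where u has covariance Gσ² and G holds the marker relationships among all 1,050 entries. She requests the forty with the highest predicted u. Notice that μ is the only fixed effect.

Those of you who have run association tests will want to add population labels or principal components. Those tests do need correction. Here, though, expect labels to shave several hundredths off the correlation between prediction and yield within the new population, plausibly because they absorb useful allele contrasts. Components usually do little, but now and then they wreck the ranking. Their slopes are unshrunk, and the newcomers may lie far outside the training range.

Could random cross-validation warn her? It will probably show a tie, because it never presents an unfamiliar population. She must withhold each population whole, score accuracy inside it, and examine the worst loss alongside the average. Only consistent gains justify extra terms. Not every lab finds these penalties, so run that comparison on your own material too.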